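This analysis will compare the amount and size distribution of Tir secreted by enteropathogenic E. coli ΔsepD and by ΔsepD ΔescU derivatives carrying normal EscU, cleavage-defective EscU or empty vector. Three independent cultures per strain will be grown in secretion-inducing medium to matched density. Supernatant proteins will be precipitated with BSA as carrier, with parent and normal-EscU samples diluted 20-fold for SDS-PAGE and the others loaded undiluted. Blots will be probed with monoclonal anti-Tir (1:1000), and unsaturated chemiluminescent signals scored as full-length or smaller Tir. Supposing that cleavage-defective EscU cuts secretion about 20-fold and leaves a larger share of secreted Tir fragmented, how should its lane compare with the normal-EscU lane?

Let's follow Tir from the culture to the band. We start at matched density and call the amount secreted with normal EscU 20 units, so the cleavage-defective strain releases one. We then precipitate it. A dilute sample could lose proportionally more here, but the BSA carrier is there to even out recovery, and major losses are unlikely for full-length Tir or sizeable fragments. Diluting the normal sample 20-fold leaves us with about one unit in each lane.

The undiluted lane also receives 20 times more carrier and background protein. Could the antibody recognise some of that and give us false fragments? Those bands would have to rival the Tir signal, which is unlikely with a monoclonal antibody. We also have the right comparison in the undiluted empty-vector lane, which should show carrier effects, cross-reacting background and Tir released by ordinary lysis. Bands absent there are reasonably assigned to secreted Tir.

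Finally, we transfer and detect. We only see fragments that retain the epitope and stay on the membrane, so we may undercount fragmentation. Each detectable fragment still carries one epitope, though, so being shorter does not itself make it dimmer. Erasing the difference would require nearly all the extra cleavage to produce invisible pieces, and nothing here suggests that.

We should therefore expect the cleavage-defective lane to have roughly the same total Tir signal as the diluted normal-EscU lane, perhaps somewhat less, with a weaker full-length band and a larger share in smaller bands. Similar lane totals represent about 20-fold less secretion once we correct for dilution.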